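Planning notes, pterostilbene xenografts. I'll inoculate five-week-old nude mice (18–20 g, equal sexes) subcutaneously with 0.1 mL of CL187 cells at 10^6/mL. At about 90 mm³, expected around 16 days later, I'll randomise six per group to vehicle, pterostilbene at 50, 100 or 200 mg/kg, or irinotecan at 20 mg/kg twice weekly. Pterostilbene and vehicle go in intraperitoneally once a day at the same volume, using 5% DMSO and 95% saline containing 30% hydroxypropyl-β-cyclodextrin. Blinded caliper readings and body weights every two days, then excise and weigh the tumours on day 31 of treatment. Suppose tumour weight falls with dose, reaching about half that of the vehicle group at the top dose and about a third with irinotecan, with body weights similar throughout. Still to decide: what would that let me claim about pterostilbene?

Assuming a 0.2 mL injection, each mouse receives roughly 0.5 g/kg DMSO and 3 g/kg cyclodextrin daily. The DMSO disperses quickly, while the cyclodextrin is absorbed and largely excreted by the kidneys within hours. Peritoneal irritation or renal changes are possible, but the distant tumour meets only diluted vehicle. Controls receive the same exposure, so a vehicle effect cannot readily produce a halving that tracks pterostilbene dose. Sickness severe enough to slow tumours that much would also usually affect body weight.

Pterostilbene itself must stay dissolved. The top dose is roughly 80 mM against 200 mM cyclodextrin, making solubilisation plausible. After injection it dissociates, is absorbed and undergoes rapid conjugation, so tumour cells experience daily pulses of parent compound and metabolites. Any precipitation would more likely flatten the dose response than create one.

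The result would support the claim that daily intraperitoneal pterostilbene in this formulation dose-dependently inhibits established CL187 xenograft growth, reducing final tumour weight by about 50% at 200 mg/kg without an evident body-weight penalty. Irinotecan, at about 67% inhibition, confirms that the model responds. The result would not establish regression, mechanism, oral efficacy, organ safety or equivalence to irinotecan.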